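The amount in a compartment depends on what leaves as well as what enters. I've been reading about uridine uptake, where blocking cells' background transporters more thoroughly can raise the control signal and shrink the apparent effect of the transporter under study. Possibly the blocker traps uridine inside, including the cells' own. Even a control's level can thus depend on its exits.

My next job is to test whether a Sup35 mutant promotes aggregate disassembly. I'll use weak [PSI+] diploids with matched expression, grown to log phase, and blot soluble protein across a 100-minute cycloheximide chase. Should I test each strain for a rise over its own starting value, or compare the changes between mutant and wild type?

Soluble Sup35 corresponds to the uridine inside cells, and capture by aggregates to its way out. My exit stays open, though, so where that control climbs, mine will sink. Capture outlasts translation and outpaces release in weak variants. Demanding a rise could make me miss a mutant that merely cancels the fall.

I'll compare strains, using the after/before soluble ratio from at least five cultures each. The mutant must significantly exceed wild type, but needn't exceed 1. The uridine blocker may shut an exit as well as an entrance, but my inhibitor is aimed at the entrance alone: half of each culture gets 3 mM guanidine hydrochloride with its cycloheximide, to inhibit Hsp104. I'll call the mutant positive only if this also significantly lowers its ratio, restoring the decline.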